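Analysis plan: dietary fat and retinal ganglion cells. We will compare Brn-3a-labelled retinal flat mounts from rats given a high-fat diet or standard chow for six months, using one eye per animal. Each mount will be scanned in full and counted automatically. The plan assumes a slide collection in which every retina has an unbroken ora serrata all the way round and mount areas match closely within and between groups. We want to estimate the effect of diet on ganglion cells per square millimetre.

The primary outcome will be whole-mount density, calculated as the labelled cell count divided by the tissue area of the same retina.

This measure can mislead when mounts include different amounts of periphery. Ganglion cells are sparse near the edge of the rat retina, so a mount lacking its rim has a higher mean even if its cells are unchanged. In that circumstance, maps should be aligned on the optic disc and compared over the region they all share. Here the ora serrata is complete and the areas match, so every mount represents the same extent of retina. Restricting the region would discard peripheral cells without removing any imbalance.

The analysis will proceed as follows.

1. A colleague will code the scans so that the analyst cannot tell which diet an animal received.
2. The analyst will trace each retina out to the ora serrata, excluding the empty glass within the relief cuts, and record the area in square millimetres.
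3. Brn-3a-positive nuclei will be counted inside that outline, with identical detection settings for all scans.
4. Each count will be divided by its own area, giving one density per rat.
5. After the values are locked and the codes opened, the diets will be compared with a two-sided Welch's t-test at the 5% level.
6. The report will show every animal's density, the group means and the difference with its 95% confidence interval. Areas and total counts will be tabulated, along with a statement that the rims were complete.

Any difference will be described as a difference in the density of Brn-3a-labelled cells across the entire retina, since unequal coverage could not have produced it. We will draw the study's conclusion from this whole-mount comparison.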